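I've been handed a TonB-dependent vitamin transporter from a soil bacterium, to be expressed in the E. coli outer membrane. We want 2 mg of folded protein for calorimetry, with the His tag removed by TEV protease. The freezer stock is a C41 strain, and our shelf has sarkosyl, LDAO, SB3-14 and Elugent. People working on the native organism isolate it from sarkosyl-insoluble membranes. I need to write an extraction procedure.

The tempting shortcut is to borrow a purification that strips away unwanted material first. But the target sits through that stripping too, and may not be equally easy to dissolve afterwards, especially when it comes from a different source.

I know that sarkosyl can leave a foreign porin in E. coli membranes insoluble in detergent that otherwise extracts it, despite working in the porin's own host. The evidence is thin and the reason unknown. My transporter is another outer membrane barrel, which is grounds for checking and no more. If it behaves that way, I could screen the whole shelf against the washed pellet and wrongly report that it doesn't fold.

So the procedure will open with a split. Half of a small membrane sample gets sarkosyl and half gets buffer. Portions of each go into LDAO, 1% SB3-14 or 5% Elugent overnight at 4 °C, followed by an hour at 100,000 × g. Blotting equivalent amounts of every pellet and supernatant, sarkosyl wash included, should show whether the pretreatment costs me anything. If it does, I'll extract total membranes directly and remove inner membrane proteins by chromatography. I'll assess folding after purification, comparing unheated and boiled samples and looking at the gel filtration profile. Before scaling up, I'll also try TEV in each detergent that extracts well, because SB3-14 can leave the protease inactive.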